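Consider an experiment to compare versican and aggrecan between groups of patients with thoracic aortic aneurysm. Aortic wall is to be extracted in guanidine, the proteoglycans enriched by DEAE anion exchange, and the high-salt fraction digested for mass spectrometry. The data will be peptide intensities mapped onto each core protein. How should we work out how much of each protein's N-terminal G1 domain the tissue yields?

Start with what the extract contains. Proteoglycans in aneurysmal aorta are partly cleaved, so versican G1 occurs both in large, glycosaminoglycan-rich molecules and in the cleaved fragment versikine. Call these amounts L and F. Total extractable G1 is L + F.

The column selects for the negative charge of glycosaminoglycans. If the high-salt fraction recovers a proportion a of the large molecules and b of the fragment, it contains aL + bF. The gradient separates versikine from this fraction, so b is smaller than a.

Now let cleavage move an amount x from L to F. The total stays the same, but G1 in the fraction falls by (a − b)x. More cleavage thus looks like less protein, and no single correction factor serves patients whose cleavage differs.

In this tissue, G1 of both proteins gives less signal in the high-salt fraction than in the extract, despite overall proteoglycan enrichment. The same mechanism is only probable for aggrecan, where residual glycosaminoglycan might also impair digestion or peptide recovery. C-terminal G3 signal tends to rise, so summing across a protein can conceal the loss.

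To measure the total, we must sample before the separation.

1. Dialyse the extract into 20 mM HEPES, 150 mM NaCl, pH 7.5.
2. Reserve an aliquot, and fractionate only the remainder.
3. Deglycosylate the samples and digest overnight at 37 °C with trypsin at 1:10 enzyme to protein.
4. Compare intensities in 50-residue bins, and report domains alongside whole-protein values.

The pattern rests on limited data and could change with cleavage or pooling. Before trusting the high-salt fraction alone, immunoblot equal protein amounts of deglycosylated extract, flow-through, and early and late peaks for G1, using two or three samples per group. Unless G1 lies mostly in large species that the late peak enriches in every group, measure it in the reserved aliquot.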